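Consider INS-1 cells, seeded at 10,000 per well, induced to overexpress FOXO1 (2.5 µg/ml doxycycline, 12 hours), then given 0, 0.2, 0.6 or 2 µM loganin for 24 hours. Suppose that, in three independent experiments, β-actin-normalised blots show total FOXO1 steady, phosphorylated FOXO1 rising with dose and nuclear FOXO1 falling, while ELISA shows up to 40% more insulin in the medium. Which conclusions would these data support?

If these results were misleading, one hidden cause could be cell damage. Beta cells store enough insulin for modest lysis to raise the amount in the medium, and actin normalisation would conceal cell loss. However, 2 µM is a low exposure for a polar iridoid glycoside such as loganin, and beta-cell stress generally drives FOXO1 into the nucleus. Steady total FOXO1 with rising phosphorylation and a falling nuclear pool fits regulated export much better, so toxicity is unlikely.

Fractionation is another blind spot, since β-actin does not establish nuclear recovery or purity. Yet recovery would have to track dose in three experiments and happen to agree with the phosphorylation result. That is also unlikely, although lamin B would be a better nuclear reference.

The data support the conclusion that loganin dose-dependently increases FOXO1 phosphorylation and reduces its nuclear pool without changing its abundance, alongside up to 40% more insulin accumulating in the medium of these overexpressing cells. This is consistent with relief of FOXO1-mediated suppression of insulin output. It does not establish that the FOXO1 change causes the insulin rise, identify the kinase, or demonstrate greater glucose-stimulated secretion per cell.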